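In paired voltage-clamp recordings from vestibular type I hair cells and their calyces, depolarizing a hair cell pipette that has lost its seal still evokes inward calyx currents in at least some pairs. These currents are graded and time-locked, with fast and slow parts, and resemble those of intact pairs. Taking a convincing calyx response as proof of a healthy pair therefore risks reporting a failed recording as nonquantal transmission.

The response is likely an artifact of the tens of nanoamperes flowing from an effectively open pipette. Ejection of K+ onto the calyx is one unproven possibility, and a voltage shift outside the calyx fits at least as well. A voltage shift would occur with any cation, so do not assume that a K+-free solution protects you.

By default, judge each pair by its presynaptic electrode before interpreting the calyx. The following screen is workable, though not known to be better than others.

1. Before and after each protocol, with leak subtraction and whole-cell cancellation off, apply ±10 mV steps around −100 mV to check the seal and membrane capacity transients. Voltage-gated currents need larger steps, so also view the raw current–voltage relation from a full series, such as −130 to 0 mV in 10 mV increments.
2. If the seal exceeds 100 MΩ and you see capacity transients and nonlinear voltage-gated currents, analyse transmission.
3. Otherwise, leave those sweeps out of any transmission claim. Complete failure gives a resistance of roughly 10 MΩ (around −10 nA at −100 mV), no capacity transients and a straight current–voltage line through the origin.

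The voltage-gated current requirement does not apply to hair cells filled with 4-AP, with or without TEA, since this block removes most of those currents despite a good seal. In these cells, rely on the transients and the seal.

With both electrodes held at −100 mV, symmetric jumps in calyx current at step onset and offset are a further warning, whereas intact responses build gradually and drop abruptly at offset. After seal loss, the slow time constant can also match that of the calyx's own response to a +10 mV step, but whether this distinguishes failed from intact pairs is unproven.

The false response is known in the semicircular canal crista of young mice near room temperature, with K+-based pipettes. Allow for it with other solutions, preparations and partial seal failures too, and claim transmission only from sweeps in which the presynaptic electrode passes the screen.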